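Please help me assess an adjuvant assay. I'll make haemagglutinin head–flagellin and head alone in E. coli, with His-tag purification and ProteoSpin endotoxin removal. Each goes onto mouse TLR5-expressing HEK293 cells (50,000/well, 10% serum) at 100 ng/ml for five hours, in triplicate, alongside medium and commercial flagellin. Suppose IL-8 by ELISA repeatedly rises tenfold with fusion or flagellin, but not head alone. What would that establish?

A HEK293 cell meeting the fusion encounters roughly 1–2 nM protein, ample for TLR5 if the flagellin portion is properly folded. Receptor engagement activates NF-κB within minutes, and IL-8 accumulates over the following hours. In 10% serum, the cell remains healthy and responsive throughout the five hours.

Residual endotoxin may reach the same cell, since removal columns are imperfect. However, HEK293 cells lack functional TLR4–MD-2 signalling, and serum does not supply the missing receptor, so plausible carry-over cannot explain a tenfold rise. The inactive head-only preparation also argues against other shared bacterial contaminants, including host flagellin.

The cell may additionally sense flagellin through its own low level of human TLR5. That would still be TLR5 activity, and comparison with parental cells would be needed only to assign the response specifically to the mouse receptor.

The result would therefore be good evidence that the fusion retains TLR5-stimulating activity, conferred by its flagellin portion. Matching commercial flagellin at one possibly saturating dose would not establish equal potency, which requires a molar titration. Adjuvant benefit would require an immunisation study, where residual endotoxin would matter.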